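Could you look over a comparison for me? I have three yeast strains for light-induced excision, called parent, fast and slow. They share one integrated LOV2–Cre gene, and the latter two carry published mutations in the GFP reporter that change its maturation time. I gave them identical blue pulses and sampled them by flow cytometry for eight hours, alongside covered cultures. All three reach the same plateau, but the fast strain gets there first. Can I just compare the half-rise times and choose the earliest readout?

Excision is permanent, so the fluorescent fraction includes every earlier event whose reporter has matured, even events in darkness. That matters when mutations alter LOV2 recovery, since these often make a fusion leaky and may change its shutoff less than expected. Evidence for this is limited and mixed across labs, so check any future LOV2 mutant beside its parent, lit and unlit.

Your mutations are in GFP, and all three strains have the same switch. Your ordinary comparison is therefore appropriate.

Set the positive gate using nonfluorescent cells. For each culture, calculate (signal − dark)/(plateau − dark), using the positive fractions and your covered samples. Interpolate the time at which this reaches 0.5, and compare those times across independent cultures grown at the same temperature. Confirm that positive cells separate clearly from negative ones, since brightness also affects when a cell crosses the gate.

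If the fast strain's lead exceeds the variation between replicates, use it. Describe the result as earlier reporter detection. You need no additional switch screen or deactivation fit.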